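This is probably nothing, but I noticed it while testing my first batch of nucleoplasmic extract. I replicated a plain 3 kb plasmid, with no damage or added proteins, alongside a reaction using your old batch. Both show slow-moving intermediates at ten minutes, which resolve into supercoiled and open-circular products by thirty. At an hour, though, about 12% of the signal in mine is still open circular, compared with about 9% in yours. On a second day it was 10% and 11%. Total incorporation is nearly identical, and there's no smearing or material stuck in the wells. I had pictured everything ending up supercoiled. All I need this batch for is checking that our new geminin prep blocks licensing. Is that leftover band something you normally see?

Yes, around 10% open circular is normal for plasmid replicated in nucleoplasmic extract, and your batch looks fine. A little product usually retains a nick or gap, and some gets nicked during workup. The difference between batches is small and reversed on the second day, while the timing and total incorporation match. Go ahead with the geminin test.

Add geminin to the high-speed supernatant before the plasmid, since it cannot undo licensing once MCMs are loaded. Preincubate for about ten minutes, add DNA, license for the usual 30 minutes, and then add two volumes of nucleoplasmic extract. Around 200 to 400 nM in the licensing reaction should block it fully. For a new prep, I'd try 25, 100 and 400 nM, alongside a matched buffer control and the old geminin if there's any left. Keep additions below a tenth of the volume so you don't dilute the extract.

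Sample at 10, 30 and 60 minutes and compare total incorporation per lane. Active geminin should reduce it to a few percent of the buffer control. A faint residual signal can come from repair synthesis on nicked input plasmid, so it needn't mean the block is incomplete.

It's worth including one tube that gets the top dose after licensing, just before the nucleoplasmic extract. That should replicate normally, showing that the prep blocks licensing specifically and isn't simply poisoning the reaction.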